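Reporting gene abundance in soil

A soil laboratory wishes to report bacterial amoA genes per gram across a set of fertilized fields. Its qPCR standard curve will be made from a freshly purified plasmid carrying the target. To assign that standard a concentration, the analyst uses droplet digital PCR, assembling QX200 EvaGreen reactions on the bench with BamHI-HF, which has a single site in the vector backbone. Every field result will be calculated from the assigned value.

Analysts commonly accept the droplet count on the assumption that a recommended enzyme linearizes the plasmid during setup, yet BamHI-HF may leave most of it supercoiled in this mix at room temperature. Supercoiled templates can amplify poorly, giving intermediate droplets and a low count. Any underestimate of the standard then passes proportionally into every soil result.

Cutting must therefore be demonstrated with the actual enzyme, mix and temperature. Place about 140 ng of plasmid and 5.5 U of enzyme in 22 µL of 1× supermix, in duplicate. Incubate for 15 minutes, with one tube at room temperature and the other at 37 °C. Electrophorese both beside uncut plasmid and plasmid digested in restriction buffer. Successful cutting replaces the faster supercoiled band with one at the full linear length.

Calibrate under the condition that matches the digested control, which will probably mean warming before droplet formation, and check that warmed blanks show no extra positives. Should neither match, linearize separately and dilute into the reaction. Use freshly diluted, linearized plasmid for the qPCR curve too.

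This enzyme behaviour has not been established across formulations, and the size of the resulting bias is unknown, so no correction factor can replace the gel.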